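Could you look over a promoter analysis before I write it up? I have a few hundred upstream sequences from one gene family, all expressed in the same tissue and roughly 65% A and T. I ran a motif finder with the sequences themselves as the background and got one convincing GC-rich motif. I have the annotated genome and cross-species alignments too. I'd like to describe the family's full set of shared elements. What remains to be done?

Writing this up now could wrongly present the family as having only one shared element. Your background treats AT-rich words as commonplace, so functional AT-rich sites could have gone unreported. Here is what I would do.

Most importantly, repeat the search with a background made from every promoter in your species, leaving the other settings alone. Add a Weeder run and combine all the lists, including your original one, because a generic background can lose motifs too. Simply masking your GC-rich hit may not uncover what is missing.

Next, account for composition. Compare each candidate's site count with counts in 10,000 shuffles that preserve dinucleotides. Compare proximal sites with those in an equally long window immediately upstream, using a one-sided binomial test at 0.5. Compare conservation inside and outside sites with a one-sided rank-sum test. Adjust for the number of candidates, lead with those passing everything, and plot the others' positions before dropping them.

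This advice rests on limited evidence, so see whether it retrieves any elements already established for your family.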